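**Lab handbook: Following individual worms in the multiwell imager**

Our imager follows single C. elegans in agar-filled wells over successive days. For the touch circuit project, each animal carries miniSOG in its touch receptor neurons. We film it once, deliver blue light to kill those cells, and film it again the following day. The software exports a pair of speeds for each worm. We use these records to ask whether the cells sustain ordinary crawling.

A worm's first recording may already be abnormal, because miniSOG can impair crawling before any illumination. Unchanged speed could then mean that the animal was defective on both days. Pairing cannot correct this.

1. **Load hermaphrodites into wells with food.** Touch-related lethargy is much weaker off food, and mutant males remain active. Isolate the imager from vibration, stray light, and temperature swings. Start with 30 minutes of settling and 15 of filming.

2. **Reserve wells for background-matched noncarriers.** They reveal normal speed. Expose half of each genotype and mask the rest, so that light effects can be separated from aging. Add mec-4 loss-of-function animals to show that slowing is detectable in wells.

3. **Compare the first recordings before anything else.** Calculate carrier speed minus noncarrier speed. This is the decisive check, since any existing deficit is invisible in a change score. Reports of the defect are mixed and its typical size is unknown, so check each line. Touch responses cannot substitute, as slow worms may still respond well.

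4. **Calculate what ablation adds.** Take each worm's second speed minus its first. The light effect is the mean change in exposed noncarriers minus that in masked noncarriers. Subtract it from the corresponding carrier difference. Give confidence intervals accounting for plate and day, because worms recorded together share conditions.

5. **Read the result against the baseline.** If carriers started slow, a null cannot show that the cells are dispensable. Try independent or lower-expression lines, since the insertion or background might be responsible. If carriers match noncarriers throughout and the mutant is slow, the null is informative.

6. **Confirm with reversible ACR1 silencing.** This tests the cells acutely. Supply retinal and compare green light near 520 nm with red at 630 nm. Include no-retinal and no-expression controls, and check this strain's starting speed too.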